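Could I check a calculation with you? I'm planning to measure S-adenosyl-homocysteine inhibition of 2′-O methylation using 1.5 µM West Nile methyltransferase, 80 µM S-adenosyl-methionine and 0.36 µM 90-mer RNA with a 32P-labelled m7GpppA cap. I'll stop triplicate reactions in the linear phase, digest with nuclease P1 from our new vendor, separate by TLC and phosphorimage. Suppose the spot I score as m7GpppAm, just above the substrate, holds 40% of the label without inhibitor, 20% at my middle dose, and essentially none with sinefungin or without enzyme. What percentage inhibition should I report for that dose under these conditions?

The phosphorimager reports only where the labelled cap phosphate ends up, so I first ask whether the upper spot could be something other than m7GpppAm. A new nuclease P1 preparation could bring different salts or contaminating activities, shifting migration or generating another labelled fragment. But a digestion product unrelated to methylation should also appear without methyltransferase, and a product of contaminating activity in the methyltransferase should persist with sinefungin. Your spot disappears in both controls and falls with S-adenosyl-homocysteine, which ties it closely to methyl transfer.

Could it reflect a different methylation? The cap is already methylated at N7, and methylation of internal nucleotides would give unlabelled products after digestion. That leaves cap 2′-O methylation as the convincing explanation. Even if the new nuclease altered the form in which that product migrates, consistent digestion would preserve the ratio between lanes. An authentic standard could confirm its chemical identity, but its position alone gives me no reason to reject the measurement.

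I also notice that enzyme exceeds RNA, so this is not a conventional steady-state assay, and 40% conversion could involve some curvature. If the reaction were a simple exponential running to completion, the rate constants would be proportional to 0.51 and 0.22, giving about 56% inhibition. That is a modest difference, and you are stopping within the linear phase, so I would use the direct ratio. The reaction itself generates only about 0.14 µM S-adenosyl-homocysteine through cap methylation, which should matter little against 80 µM S-adenosyl-methionine.

With essentially zero background, I get 100 × (1 − 20/40), so you should report 50% inhibition of 2′-O methylation at that dose. State the enzyme, RNA and S-adenosyl-methionine concentrations and the reaction time alongside it, since that dose approximates the IC50 under these conditions and is not a Ki.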